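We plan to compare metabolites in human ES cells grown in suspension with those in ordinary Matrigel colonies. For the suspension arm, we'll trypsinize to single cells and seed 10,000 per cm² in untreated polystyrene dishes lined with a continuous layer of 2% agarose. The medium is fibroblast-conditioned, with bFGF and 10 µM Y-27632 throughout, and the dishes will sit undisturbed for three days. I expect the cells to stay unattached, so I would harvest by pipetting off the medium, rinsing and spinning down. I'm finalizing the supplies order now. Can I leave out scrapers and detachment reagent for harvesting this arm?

The issue is whether the cells can make their surroundings adhesive within three days. Conditioned medium supplies matrix proteins such as fibronectin, the cells secrete more, and Y-27632 promotes survival and attachment after dissociation. On bare untreated polystyrene, that combination could plausibly produce adherent colonies, because the plastic adsorbs protein. Here, however, the cells meet a continuous layer of agarose, a hydrated, essentially neutral gel that binds little protein and offers no integrin ligands. Secreted matrix should mostly remain in the medium or around the cells themselves.

Cells might instead reach the plastic through or beneath the gel. The pores of 2% agarose are far too small for them, and human cells do not digest it. A torn or lifted layer would provide a route, but an intact lining left undisturbed makes that unlikely.

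What the cells will readily stick to is each other. As they settle, they should form small aggregates, perhaps gathering in low spots. These may look stationary under the microscope, yet they should move with a swirl and come away in the rinse. At this seeding density, three days is unlikely to produce a sheet or masses too large to pipette. Aggregation also requires no enzyme for a metabolite harvest, since the clumps can be pelleted and extracted whole. Scraping would mainly add agarose fragments to the sample.

Yes, scrapers and detachment reagent can be left off the order for harvesting this arm, and I am fairly confident that the planned collection will work. Swirl the dish just before drawing off the medium so that settled aggregates are collected with it.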